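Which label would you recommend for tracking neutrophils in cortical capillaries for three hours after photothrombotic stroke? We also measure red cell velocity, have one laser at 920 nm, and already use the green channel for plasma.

I'd use rhodamine 6G, which excites adequately at 920 nm and avoids anti-Ly6G, an antibody that can release capillary plugs and improve the flow you're measuring.

1. Give 0.1 ml of 1 mg/ml intravenously after photothrombosis, topping up hourly if it fades.
2. Collect around 570 to 620 nm, checking for plasma bleed-through and residual rose bengal.
3. Identify leukocytes by size and shape, since platelets and the thrombus also label, then confirm neutrophil identity by staining sections for Ly6G.

If you need definite identity in vivo, Catchup mice with tdTomato neutrophils are best, although tdTomato is dimmer at 920 nm. Otherwise, use 1 to 2 µg of Ly6G-PE (clone 1A8). Even this little may weaken neutrophil adhesion, though the effect is inconsistent and uncertain in stroke, so compare velocity and stalls against stroke mice given dextran alone.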